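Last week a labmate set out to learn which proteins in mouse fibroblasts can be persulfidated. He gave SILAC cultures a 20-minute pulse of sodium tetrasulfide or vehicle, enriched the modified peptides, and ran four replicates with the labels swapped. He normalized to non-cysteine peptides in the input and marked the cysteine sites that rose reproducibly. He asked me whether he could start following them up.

I told him to go ahead. Short pulses are a worry with NaSH or Na₂S, which can leave sites flat where polysulfide or hours of slow donor raises most. Those salts can also raise total persulfidation in other cells over 1 to 24 hours. The disagreement between labs is unexplained, so their users should pilot them beside polysulfide. His tetrasulfide is already a polysulfide and modifies reduced thiols directly. He can apply the usual cutoff of 1.3-fold with p ≤ 0.05 and pursue the passing sites as susceptible cysteines.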